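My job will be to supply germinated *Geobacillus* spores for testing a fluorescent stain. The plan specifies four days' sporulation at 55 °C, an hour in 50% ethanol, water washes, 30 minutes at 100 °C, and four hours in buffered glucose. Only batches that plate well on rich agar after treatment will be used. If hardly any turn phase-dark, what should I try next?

Dead spores are the obvious fear, but the plating requirement disposes of that. What catches my eye is the assumption that surviving a stock heating step means surviving with every function intact. Heat can pick off one susceptible component. Heat-inactivated serum still feeds cells, for example, yet yields less of the carrier-bound form of the signal protein Wnt3a, probably through damage to the carrier.

My spores could similarly keep their viability and lose their sugar response. I'd be discarding a usable strain, or pointlessly adding more glucose.

The peculiarity of *Geobacillus* is that ethanol and heat each activate it separately, while heating after ethanol holds germination at 5% or below. Washing between them doesn't help. I'll therefore take spores that have never been boiled, give them the ethanol hour at 25 °C and four water washes, and move them into 100 mM glucose at 55 °C with no heat activation.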